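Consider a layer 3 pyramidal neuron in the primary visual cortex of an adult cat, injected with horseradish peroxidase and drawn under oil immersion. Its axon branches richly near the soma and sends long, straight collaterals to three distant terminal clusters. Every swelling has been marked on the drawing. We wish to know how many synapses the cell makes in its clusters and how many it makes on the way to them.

Tally the two regions separately, because their swellings differ. Almost every cluster bouton forms a synapse, but only about half of those on the straight links do. The others hold mitochondria without vesicles, so equating swellings with synapses inflates the linking figure about 1.8-fold. Instead, calculate:

Synapses ≈ (1 × cluster swellings) + (0.55 × linking swellings).

Thus 200 linking swellings represent about 110 synapses. The linking factor rests on little material, so also report the answers for 0.4 and 0.7, and check it by serial electron microscopy where possible.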